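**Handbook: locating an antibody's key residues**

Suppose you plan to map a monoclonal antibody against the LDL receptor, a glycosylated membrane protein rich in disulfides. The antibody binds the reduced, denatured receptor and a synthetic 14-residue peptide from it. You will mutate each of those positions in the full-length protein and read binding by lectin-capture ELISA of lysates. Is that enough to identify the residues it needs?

Binding to the peptide and denatured receptor marks this epitope as linear. ELISA and flow cytometry can disagree about folding, as they do for a viral envelope glycoprotein, but either can identify a linear epitope's key residues.

1. Titrate against wild type into the linear range, so that losses show.
2. Subtract mock and normalize to wild type, so that mutants are comparable.
3. Exclude mutants below 40% expression, because scarcity mimics lost binding.
4. Accept residues giving under 25% binding while a control antibody exceeds 75%, which shows selectivity.

Proceed with ELISA alone.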